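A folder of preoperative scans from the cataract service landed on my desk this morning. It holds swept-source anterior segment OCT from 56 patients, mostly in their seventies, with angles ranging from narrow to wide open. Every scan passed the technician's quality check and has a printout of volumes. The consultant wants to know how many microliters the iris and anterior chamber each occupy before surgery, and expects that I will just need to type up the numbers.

Passing a quality check tells me that the pictures are good, but I still need to see where the lines were drawn. Software tends to lose the iris root in the pigment's shadow and the pupil rim against the lens. Typing up the printouts could understate the iris by 7-10%, while overstating the chamber by only 1% or so.

I will therefore edit every slice, whatever the angle width. The root comes first, taken right out to the ciliary body junction, because it is missed most often and lies farthest from the axis. Next come the pupil rim, the back of the pigment epithelium, the angle apex and the front of the lens. I need someone to review my edits.

Then I can use V ≈ (π/N) Σ(A × r), summing area times centroid radius over both halves of all N evenly spaced slices. I anticipate gaining roughly 3 µL of iris, though our software may behave differently. A smaller iris, or a chamber altered by more than a few percent, will send me back to my tracing.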